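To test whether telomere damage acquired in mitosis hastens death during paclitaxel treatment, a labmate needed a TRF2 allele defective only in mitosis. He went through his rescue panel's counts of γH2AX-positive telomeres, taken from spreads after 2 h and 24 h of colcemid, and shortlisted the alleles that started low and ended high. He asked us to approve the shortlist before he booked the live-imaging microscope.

Most people would likewise discard alleles with high 2 h counts as interphase-defective. Yet that assumes the normal wait of around four hours before mitotic deprotection, which a TRF2 point mutation can apparently shorten. He may have rejected his most useful allele.

Before booking, he should score untreated interphase nuclei across the whole panel, checking that knockdown raises foci and wild-type rescue suppresses them. Any allele that matches wild-type rescue in nuclei but exceeds it in 2 h spreads indicates accelerated mitotic deprotection and belongs on the shortlist.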